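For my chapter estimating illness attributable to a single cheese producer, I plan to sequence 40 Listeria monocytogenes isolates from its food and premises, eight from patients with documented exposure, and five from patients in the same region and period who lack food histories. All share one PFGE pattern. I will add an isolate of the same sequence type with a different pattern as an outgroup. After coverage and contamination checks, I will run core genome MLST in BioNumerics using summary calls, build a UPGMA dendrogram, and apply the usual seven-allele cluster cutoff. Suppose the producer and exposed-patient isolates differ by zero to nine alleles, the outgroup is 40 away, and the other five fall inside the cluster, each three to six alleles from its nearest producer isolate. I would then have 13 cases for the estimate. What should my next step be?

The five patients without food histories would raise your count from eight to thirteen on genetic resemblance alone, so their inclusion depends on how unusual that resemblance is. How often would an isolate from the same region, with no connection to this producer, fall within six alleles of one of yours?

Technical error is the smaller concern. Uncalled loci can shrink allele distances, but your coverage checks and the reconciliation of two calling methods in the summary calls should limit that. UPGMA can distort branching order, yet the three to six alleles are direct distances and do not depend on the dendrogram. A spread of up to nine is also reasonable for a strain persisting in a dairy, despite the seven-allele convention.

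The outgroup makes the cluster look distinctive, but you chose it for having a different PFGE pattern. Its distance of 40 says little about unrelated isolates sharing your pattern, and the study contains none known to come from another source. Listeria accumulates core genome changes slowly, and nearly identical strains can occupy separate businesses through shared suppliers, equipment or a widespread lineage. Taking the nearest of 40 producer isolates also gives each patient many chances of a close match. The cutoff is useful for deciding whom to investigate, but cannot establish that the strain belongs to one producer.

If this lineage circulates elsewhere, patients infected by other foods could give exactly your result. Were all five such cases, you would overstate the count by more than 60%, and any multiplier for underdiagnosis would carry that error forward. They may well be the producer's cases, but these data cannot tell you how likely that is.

What would distinguish an outsider, when true members already differ by nine alleles? No cutoff could do it reliably, but ancestry might, because descendants of the producer's population should share variants that a neighbouring lineage lacks. That makes branching order important after all. UPGMA assumes equal rates of change, so it can join a close outsider to the cluster before a divergent true member. With so few differences available, those outside the core scheme could also be decisive.

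Your next step should be to test whether the five belong to the producer's clade. Add PFGE-matched genomes from documented other sources, and build a neighbour-joining tree from the summary calls, rooted on your outgroup, since that method allows unequal rates. Confirm it with a bootstrapped whole-genome SNP phylogeny from the same reads, using a close reference and filtering dense variants. Check that the unrelated isolates fall outside the clade containing the producer and exposed-patient isolates.

Count as probable cases only those patients who fall within that clade with good support. Meanwhile, base the estimate on eight and give thirteen as the upper scenario.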